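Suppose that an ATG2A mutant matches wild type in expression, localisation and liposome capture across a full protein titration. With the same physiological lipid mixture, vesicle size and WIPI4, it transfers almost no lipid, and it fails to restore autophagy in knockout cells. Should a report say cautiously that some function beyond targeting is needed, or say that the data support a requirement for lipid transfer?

Model answer. The stronger wording pins a phenotype on one activity using one mutant. That is risky whenever a neighbouring activity could have been damaged unnoticed, since its contribution gets added to the first. For ATG2A, a hidden tethering defect could explain both slow transfer and failed rescue, despite normal localisation.

That explanation requires weakened tethering. This mutant captures liposomes normally under the conditions in which transfer fails, and the titration excludes a defect masked by saturation.

Choose the second wording. State that the mutant retains tethering but loses transfer and rescue, supporting a requirement for lipid transfer. Present the three results together, with no tethering caveat.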